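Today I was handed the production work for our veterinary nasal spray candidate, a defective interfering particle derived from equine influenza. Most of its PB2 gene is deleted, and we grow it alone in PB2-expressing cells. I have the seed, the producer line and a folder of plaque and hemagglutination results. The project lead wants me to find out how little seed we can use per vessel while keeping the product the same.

My first thought is to dilute until the titer drops. But what would make these particles keep the shortened segment? The cells cover its job. A particle without it should still grow and count in both assays, while doing nothing to compete with the horse virus. At tiny inocula, it would rarely share a cell with a particle that could return the segment, so its descendants would accumulate. I could lose more than tenfold in suppression and see nothing in that folder.

I will set up tenfold steps from 0.1 to 0.0001 plaque-forming units per cell. Each needs harvesting at its own plaque peak, or I will confuse decay with an inoculum effect.

Next I need the composition of the released particles. I will use RT-qPCR with a junction-spanning primer, measure segments 5 and 8 too, and calculate defective copies / ((segment 5 copies + segment 8 copies) / 2). If the references agree while that ratio sinks, I will suspect loss. These assays and the plaque counts can wander by 40–50%, so I need replicates. I will also check all eight segments for fresh deletions by RT-PCR, remembering that tidy bands cannot tell me what each particle carries.

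Most of my effort belongs in the interference test. I will use non-complementing cells and include a challenge of 0.01, because a challenge of 10 could flatten the differences. The readout must be plaques on non-complementing cells, as hemagglutination would pick up defective progeny.

I will choose on suppression, with RNA and titer as joint support. RNA alone might favor 0.1 even if that harvest is weaker. My provisional choice is 0.01, but the evidence is narrow, segment loss is only inferred, and 0.001 could be equally good. I will repeat preparations and recheck after any seed or scale change. Our MDCK test with trypsin will also say little about interferon-mediated protection in horses.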